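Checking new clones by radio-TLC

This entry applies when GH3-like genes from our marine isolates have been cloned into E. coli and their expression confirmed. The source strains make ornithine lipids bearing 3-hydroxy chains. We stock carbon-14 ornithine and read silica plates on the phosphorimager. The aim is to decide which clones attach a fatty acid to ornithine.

Label crude lysates first, because active clones can give blank lanes when labelled as living cultures.

1. Sonicate palmitate and 3-hydroxypalmitate separately with Triton X-100 to disperse them. The expected hydroxy acid can give much fainter spots.
2. Add lysate at pH 8, 35 µM labelled ornithine, 5–10 mM ATP and 10 mM MgCl₂, since adenylation requires the last two.
3. Incubate for 30–60 minutes at 30°C, then extract to remove free label before TLC.
4. Run empty-vector and no-ATP lanes to identify background.
5. Retry negatives with other chain lengths, as this recipe comes from one enzyme.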